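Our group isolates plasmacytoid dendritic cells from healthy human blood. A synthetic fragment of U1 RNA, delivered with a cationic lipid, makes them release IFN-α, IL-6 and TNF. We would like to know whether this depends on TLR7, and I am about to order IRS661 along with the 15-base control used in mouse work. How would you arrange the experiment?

Change the control before ordering. That 15-mer can induce cytokines in mouse pDCs and add to agonist-driven IL-6 while barely moving agonist-driven IFN-α. Such a reference makes an antagonist look too effective. The evidence is narrow and does not establish the same behavior in human cells, so test your control directly.

Buy two scrambles of IRS661, each a fully phosphorothioated 20-mer with the same base composition. They should lack the 5′ inhibitory motif, CpG dinucleotides and guanine runs.

For each donor, compare vehicle, both scrambles and IRS661, with all oligos at 1 µM. Do so in plain medium, with lipid only, and with RNA complexes. Assay all three cytokines everywhere, since the RNA-free wells expose stimulation by the oligo.

Keep a scramble that remains at baseline without RNA and gives a control-to-vehicle ratio consistently near one with RNA. Discard one that stimulates. If one inhibits, lower its dose together with that of IRS661.

Finally, subtract the unstimulated vehicle baseline and calculate 1 − (IRS661/vehicle). Recalculate against the scramble. A different answer means the control is affecting your conclusion.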